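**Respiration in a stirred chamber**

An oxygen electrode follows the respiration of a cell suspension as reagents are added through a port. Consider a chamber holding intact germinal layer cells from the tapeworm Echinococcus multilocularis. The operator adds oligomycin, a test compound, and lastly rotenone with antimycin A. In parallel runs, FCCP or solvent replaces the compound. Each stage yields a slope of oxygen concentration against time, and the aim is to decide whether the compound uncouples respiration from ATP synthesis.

Convention treats the final slope as non-mitochondrial and subtracts it from all the others. This is valid only if the inhibitors have stopped mitochondrial respiration. Intact germinal layer cells can keep consuming oxygen at an unchanged rate, even though FCCP stimulates and depolarizes their mitochondria. Subtraction then leaves almost nothing, and ratios built on that remainder become unstable.

The insensitivity is unexplained and has been described by only one laboratory. Begin, therefore, by comparing the inhibitors with solvent in your own chamber and verifying the stocks on mammalian cells. A fall to a clear plateau permits the conventional correction. An unchanged slope leaves the mitochondrial share unknown, and both the addition and the subtraction should be dropped.

In that case, take the consumption rates immediately before and after the test compound:

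Fractional rise = (rate after − rate before) / rate before

The earlier rate must comfortably exceed that of a cell-free chamber. Titrate each compound and compare it with FCCP and solvent in at least three independent experiments. Finally, stain treated cells with TMRE, a membrane potential dye. Faster respiration accompanied by dimmer staining supports uncoupling.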